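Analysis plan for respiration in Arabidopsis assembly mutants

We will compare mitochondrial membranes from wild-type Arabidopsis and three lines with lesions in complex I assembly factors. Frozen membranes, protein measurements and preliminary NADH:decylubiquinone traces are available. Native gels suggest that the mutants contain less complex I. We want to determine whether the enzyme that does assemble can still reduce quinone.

The primary outcome will be quinone reduction driven by deamino-NADH (dNADH). Plants have alternative NADH dehydrogenases that use dNADH poorly but can dominate NADH rates, making inactive complex I appear functional and inhibitor-resistant. Purification would not guarantee their removal.

Alamethicin-treated membranes will receive 200 µM decylubiquinone and 200 µM dNADH, with and without 1 µM piericidin A. Parallel NADH wells will reveal the alternative enzymes. Rates in µmol/min/mg will equal |Δ(A340 − A380)/min| / (4.81 mM⁻¹ cm⁻¹ × path in cm × protein in mg/mL). Because these conditions come from yeast work, we will first check linearity and complete inhibition in wild type.

Inhibited wild type will define background. Lines that match it and do not respond to piericidin will be reported as having no detectable activity. We will not normalize those rates, since 25% content would inflate background fourfold.

Content will be reported separately using 100 µM dNADH and 500 µM APAD⁺, with piericidin and alamethicin, at A400 minus A450 (3.16 mM⁻¹ cm⁻¹).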